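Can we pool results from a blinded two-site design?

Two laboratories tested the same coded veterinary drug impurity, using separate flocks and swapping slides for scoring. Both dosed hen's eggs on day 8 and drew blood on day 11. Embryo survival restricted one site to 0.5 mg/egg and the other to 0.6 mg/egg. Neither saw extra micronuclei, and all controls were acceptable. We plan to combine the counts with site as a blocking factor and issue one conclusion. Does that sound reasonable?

Retest with a single dose on day 9, at newly determined levels, before issuing any conclusion. Both sites hit severe toxicity under 1 mg/egg, where a genotoxin can be lethal on day 8 without yet raising micronuclei. Blinding and replication cannot remove a blind spot that both laboratories share, and pooling would only make an underdosed result look more certain.

The value of waiting a day lies in the larger amount you may be able to give, from around double to around tenfold. Have each site explore doses above 6 mg/egg, solubility permitting, and identify the highest at which 40% or more of the embryos live. Because this extra tolerance is documented for only a handful of substances, those survival data are also your check that it applies.

Build the main experiment around that maximum, with no fewer than three dose groups and concurrent solvent and positive controls. Start up to 18 eggs wherever losses are expected. Sampling remains on day 11, with six living eggs per group and 1,000 erythrocytes each. Skip three-day dosing, which adds handling without any established gain in sensitivity.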